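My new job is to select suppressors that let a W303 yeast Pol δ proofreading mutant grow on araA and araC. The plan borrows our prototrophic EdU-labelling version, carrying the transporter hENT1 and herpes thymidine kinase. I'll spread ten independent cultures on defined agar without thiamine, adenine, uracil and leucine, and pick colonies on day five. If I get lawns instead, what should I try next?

I'd be reusing machinery assembled for one substrate to handle different ones. A cell can admit a whole family of compounds yet activate only those its enzymes recognise, so a borrowed system may leave the crucial reaction uncovered. This kinase was chosen for thymidine analogues, whereas my drugs resemble adenosine and deoxycytidine. A lawn could simply mean that little active drug was made, leaving any suppressors buried among unselected cells.

Swapping in deoxycytidine kinase (DCK) beside the transporter is the obvious move. But DCK handles araA relatively poorly, so I'd risk a weak araA selection, although I don't know how weak.

On this medium W303 takes up enough of both drugs by itself. What it mainly lacks is their initial phosphorylation, and human adenosine kinase (ADK) plus human DCK is sufficient to sensitise it. I'll therefore integrate that pair into a prototrophic proofreading mutant, omitting hENT1 and thymidine kinase because I don't need labelling. After blotting for both proteins, I'll titrate each drug from 10–20 μM beside a kinase-free mutant and an engineered strain with intact proofreading. I'll select at a dose that spares those controls but clears the engineered mutant's lawn, and check that the colonies I pick still have both kinases intact.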